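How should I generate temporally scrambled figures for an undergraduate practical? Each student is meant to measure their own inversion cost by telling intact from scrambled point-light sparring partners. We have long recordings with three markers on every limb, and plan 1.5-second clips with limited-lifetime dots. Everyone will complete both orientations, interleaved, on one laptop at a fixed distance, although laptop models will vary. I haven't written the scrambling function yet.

Mixed laptops may sound troublesome, but each student's comparison is made on a single screen.

The consequential choice is the scale at which you break the pattern, because that decides what the wrong answer still has in common with the right one. To demonstrate that something impairs recognition, you want recognition to favour just one option. Otherwise the impairment may fall on both and cancel out.

It's tempting to slide intact limbs against one another, since that sounds like a pure test of whole-body perception. Yet it gives roughly the same threshold upright and inverted, probably because the scrambled partners continue to look human. Your class would go home believing that orientation hardly matters.

Write the function so that joints in the same limb fall out of sync. Leave off the head and randomly select three limbs, for intact figures too. Choose the scrambled clip independently of the target, with spare recording at both ends. With S = 1.5 seconds and k as the scrambling strength, sample three offsets uniformly from −kS/2 to +kS/2. Every limb gets those same three, randomly allotted to its joints, and each joint is drawn where it was at time t plus its offset.

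Flip both alternatives on inverted trials, and staircase k separately for each orientation. Individual results will scatter, but tell students to expect an inverted 75 percent threshold about twice their upright one.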